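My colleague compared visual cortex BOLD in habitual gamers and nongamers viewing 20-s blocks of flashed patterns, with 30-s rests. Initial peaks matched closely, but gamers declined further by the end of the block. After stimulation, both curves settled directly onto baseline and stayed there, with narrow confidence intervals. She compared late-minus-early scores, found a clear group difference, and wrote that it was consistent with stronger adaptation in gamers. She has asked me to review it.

Look first at the signal after the block. An early-to-late comparison becomes misleading when each flash leaves an undershoot that builds up, dragging one group's plateau down more than the other's. That would show as unequal dips during the rest. Here neither group dips at all, and the intervals are tight, so accumulated undershoot offers no explanation for the gap. The matching peaks also argue against a simple gain difference. Her subtraction is appropriate, and she can report the result as written, with its confidence interval and the full timecourses.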